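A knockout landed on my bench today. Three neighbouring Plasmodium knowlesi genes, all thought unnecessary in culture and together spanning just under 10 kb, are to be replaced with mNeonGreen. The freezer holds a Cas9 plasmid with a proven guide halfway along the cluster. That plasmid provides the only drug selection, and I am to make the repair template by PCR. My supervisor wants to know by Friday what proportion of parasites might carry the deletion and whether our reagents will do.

A quick answer borrowed from other organisms would be a few percent at best, and that could be more than tenfold too low. It would also send me off building guides I probably do not need. I will be counting survivors, and with no canonical end joining available, a cut parasite usually survives only by using the template. Even infrequent repair could then account for much of the culture.

So my answer depends on the homology I provide. At roughly 5 kb each way, I should anticipate about half edited with 800 bp arms, but only about a quarter as many with 400 bp. I will propose the existing guide, arms of 800 bp or more, and a template under 6 kb.

I must call this provisional, because the evidence covers just one dispensable locus. After two to three weeks of recovery, I will measure the fluorescent fraction p and screen at least ln(0.05)/ln(1 − p) clones for 95% odds of a hit. A dozen should be ample. Each keeper must show both junctions and lack the deleted genes.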